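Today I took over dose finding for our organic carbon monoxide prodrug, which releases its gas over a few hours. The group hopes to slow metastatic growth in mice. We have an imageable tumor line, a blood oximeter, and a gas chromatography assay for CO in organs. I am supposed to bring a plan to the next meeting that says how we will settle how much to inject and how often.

The essential step is to test candidate doses in tumor-bearing mice against their matched CO-depleted product and let tumor growth decide. That comparison asks whether releasing CO does any good, with the remainder of the molecule accounted for.

It would be quicker to escalate until organ CO rises. But the assay sees an endogenous pool of roughly 8–9 pmol/mg, varying between animals by one or two, and a therapeutic addition can be small and fleeting. I could climb straight past a good dose. By n = 16×(SD/difference)², resolving 1 pmol/mg at an SD of 1.5 would cost about 36 mice per group and still tell me nothing about benefit.

In calendar order, I begin with healthy mice for tolerability and carboxyhemoglobin. A value under 3% at one hour will not disqualify anything, since working doses can leave it that low.

Next I write down the decision rule. The winner is the smallest tolerated dose that slows growth enough to matter, with the entire 95% confidence interval for the slope difference below zero. Something around −0.04 to −0.05 per day is a reasonable size to plan for.

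Then comes the pilot, lasting two to four weeks with about six animals per arm initially. For this class I would start around 5 mg/kg three times weekly and bracket it, because the minimum effective dose is unknown. A concurrent arm will get the same weekly total in one injection to test frequency.

From weekly images I fit log(signal) = a + b×day + c×treatment + d×day×treatment, using generalized estimating equations with mouse as the cluster. The slope difference is d.

Finally I examine histology and a downstream marker such as nuclear SP1, which can corroborate but is not validated for picking doses. Experience with organ CO is narrow, and other models or sampling times may show a rise. I will plot it against response before ever relying on it.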